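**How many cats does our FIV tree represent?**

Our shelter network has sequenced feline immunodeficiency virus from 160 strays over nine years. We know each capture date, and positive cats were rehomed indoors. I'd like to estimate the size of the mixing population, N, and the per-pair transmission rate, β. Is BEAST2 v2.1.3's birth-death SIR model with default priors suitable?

**Best answer:** Transmissions create your tree's branches, initially at rate βN, so N and β trade off. Those defaults can put N roughly five times too high and β ten times too low, despite convergence.

Estimate both by approximate Bayesian computation. Simulate ten 160-tip trees per proposal, ladderize and rescale all trees, and favor proposals with higher average normalized tree-shape kernel similarity to your dated tree. This usually gets much closer, although BEAST2 remains better for removal and sampling rates. Experience varies between labs, so try both on simulated alignments with known answers.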